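Collagen IV ends in compact knobs that collagenase cannot digest. These probably explain why it remains a leading signal in mass spectrometry of collagenase-treated tissue membranes, even though the rest of the molecule is cut into pieces that ordinary searches ignore.

The exon junction complex is similarly stubborn. This group of proteins closes around spliced RNA and holds on in a detergent that removes casual partners, so RNA can be captured without chemically tethering it first. Both measurements rely on something hardier than the sample as a whole.

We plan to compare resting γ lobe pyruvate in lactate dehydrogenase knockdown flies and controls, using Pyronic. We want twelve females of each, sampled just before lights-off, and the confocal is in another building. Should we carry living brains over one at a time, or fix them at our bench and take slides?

The choice turns on whether damage to a sample erases its readout, and often a resistant part keeps it.

- The collagenase and detergent correspond to the fixative.
- The knobs and closed complex correspond to the sensor, whose conformation is possibly preserved.
- The peptide signal and captured RNA correspond to YFP/CFP.

Dismissing slides would add travel delays and spread out sampling for nothing, because Pyronic and its lactate counterpart, Laconic, retain relative genotype differences after brief cold fixation.

Take slides. Dissect quickly in PBS, fix all brains for 30 minutes in ice-cold 4% paraformaldehyde, and mount them in one medium. Expect a lower Pyronic ratio in the knockdown, meaning more pyruvate. Process separate Laconic flies identically. Their ratio should rise, and opposite shifts from the same fluorophores argue against a shared fixation artifact.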